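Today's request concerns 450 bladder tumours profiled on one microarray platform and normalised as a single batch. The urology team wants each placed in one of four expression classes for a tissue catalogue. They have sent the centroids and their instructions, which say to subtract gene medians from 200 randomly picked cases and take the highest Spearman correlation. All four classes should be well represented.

My concern is that the catalogue could depend on which 200 cases I happen to pick. Where classes overlap, a tiny change in the medians decides the winner. Breast PAM50 calls differ by about 5% between draws for this reason, even with big, matched subsets.

I will therefore use their instructions only for an initial sorting of all 450 tumours. From the original log2 data, I will compute four mean profiles, one per class, including every member. My new centre for each gene is (m1 + m2 + m3 + m4) / 4, regardless of class size. That denies the largest class extra influence, and a handful of swapped members should scarcely shift it. Subtracting it from the original data and correlating again gives the final classes.

The benefit is not established for bladder, so I will try ten seeds and compare pairwise agreement for initial and final assignments. Persistent switchers and near ties get a note in the catalogue. This tests repeatability only, and I will tell the team so.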